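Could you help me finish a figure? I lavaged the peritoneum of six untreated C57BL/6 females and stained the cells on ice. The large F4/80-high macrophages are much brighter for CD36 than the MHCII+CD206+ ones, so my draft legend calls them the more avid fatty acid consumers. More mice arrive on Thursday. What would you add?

Measure uptake itself, because your legend is probably backwards. Give fresh cells 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C, wash twice cold, stain, and immediately compare subsets within each mouse. Expect the smaller, CD36-dim MHCII+CD206+ cells to lead. MHCII-high cells raise surface CD36 within that warm interval, so staining on ice can undersell them. Check this by staining warmed and chilled aliquots. For supporting panels, use intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, which follow uptake here, unlike size or surface brightness.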